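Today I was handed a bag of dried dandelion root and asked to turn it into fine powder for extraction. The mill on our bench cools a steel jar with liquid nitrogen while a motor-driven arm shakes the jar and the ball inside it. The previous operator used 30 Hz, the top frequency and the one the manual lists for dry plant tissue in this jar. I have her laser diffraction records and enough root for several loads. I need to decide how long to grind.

Is there any reason to distrust the top frequency? There would be if a magnetic field drove the impactor, since those mills can grind finest at an intermediate rate, possibly because rapid reversal cuts the stroke short. Here a motor carries the jar through its full travel at every frequency, so that concern does not apply.

I will keep 30 Hz, follow the manual's loading and cooling instructions, and grind equal portions for increasing times. After sizing them, I will use the shortest run that gets the powder as fine as we need.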